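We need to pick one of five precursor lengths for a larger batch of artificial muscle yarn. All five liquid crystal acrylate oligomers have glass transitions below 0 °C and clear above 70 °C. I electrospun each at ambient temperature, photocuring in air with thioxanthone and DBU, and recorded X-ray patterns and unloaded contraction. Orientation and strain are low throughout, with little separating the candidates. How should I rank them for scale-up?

Respin the series onto a collector warmed to about 50 °C by an infrared lamp before ranking anything. Slow curing may have let every candidate relax, hiding the differences you care about. Lowering the temperature could delay the crosslinking that locks in order, whereas warmth appears to help it outpace flow. Since this is not established across chemistries, include matched unheated runs. Wash all samples in dichloromethane, check fiber shape and birefringence separately, and rank those that pass both checks by their reversible load-free strain.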